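Seeing that each new film clip still changes volunteers' reported mood, one might assume that it still sways their decisions as much as the first did. In fact, the effect on choices shrinks sharply over successive rounds, for unknown reasons. Evidence that a treatment is still doing something does not show that the outcome you need has lasted.

**Exercise**

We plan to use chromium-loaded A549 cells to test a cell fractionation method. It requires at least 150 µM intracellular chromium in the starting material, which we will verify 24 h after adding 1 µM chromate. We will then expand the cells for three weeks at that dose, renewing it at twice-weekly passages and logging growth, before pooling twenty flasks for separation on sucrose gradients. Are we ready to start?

**Solution**

The material is approved after one dose but used after many, and an outcome can dwindle over repeated treatments while other signs persist. Each feed resembles another clip. Reduced growth, like reported mood, would reassure us that treatment was working, while chromium content, like the choices, went unchecked. The likeness is only one of pattern, but it warns that cells could pass the test and still yield twenty unusable flasks.

A549 cells that reach roughly 250 µM in a day can settle at about a third of that during passaging, despite fresh chromate and poorer growth. Why is unresolved. Before expanding, run a two-week pilot with weekly chromium measurements at a fixed density, medium volume and interval after dosing. If the plateau is below 150 µM, expand the cells untreated and expose them only for the last 24 h. Confirm the load in a sister flask at that harvest.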